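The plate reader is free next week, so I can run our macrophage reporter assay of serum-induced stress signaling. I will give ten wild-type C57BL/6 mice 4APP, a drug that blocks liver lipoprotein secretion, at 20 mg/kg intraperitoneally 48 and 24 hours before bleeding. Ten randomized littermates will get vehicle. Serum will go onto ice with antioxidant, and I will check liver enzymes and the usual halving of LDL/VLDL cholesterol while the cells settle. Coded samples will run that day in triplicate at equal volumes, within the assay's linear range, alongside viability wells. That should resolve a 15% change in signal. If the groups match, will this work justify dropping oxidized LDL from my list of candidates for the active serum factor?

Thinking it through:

Matching groups would count against oxidized LDL only if the treated serum actually contained much less of it. The planned check measures LDL/VLDL cholesterol, so I need to ask whether the two must fall together. Oxidized particles are a tiny fraction of that pool, and their abundance depends on oxidant exposure, residence time and scavenger clearance as well as on supply. Blocking secretion removes fresh particles first, while the resulting fatty liver may increase oxidative stress. 4APP also lowers HDL, which normally limits oxidation. If the pool halves while its oxidized share rises from, say, one percent to two, the macrophages receive exactly the same dose. The cholesterol check would look perfect, and normal liver enzymes would not reveal the problem.

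Oxidation after bleeding could also erase a difference, but ice, antioxidant and same-day testing leave little opportunity for it. Drug carryover or liver injury could disturb the cells, though the viability wells and enzyme measurements should catch gross toxicity. Neither worries me much.

Next comes sensitivity. If oxidized LDL really halved and accounted for all the serum-induced signal, a linear assay would show a 50% drop, which is easily resolved. If it accounted for 30%, the drop would be 15%, right at the limit. That is adequate for testing a dominant factor. But if oxidized LDL fell by only a tenth, it could be responsible for the entire signal and still escape detection. Everything therefore rests on a depletion that is not being measured.

So no, a match would not justify dropping the candidate as the work stands. I am confident of that gap, although I cannot predict how far oxidized LDL will move. Run the experiment, but measure oxidized LDL per volume in the same sera, using an assay valid for mice. If it falls substantially while signaling holds steady, you can set it aside as the main factor. If it does not fall, it stays on your list.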